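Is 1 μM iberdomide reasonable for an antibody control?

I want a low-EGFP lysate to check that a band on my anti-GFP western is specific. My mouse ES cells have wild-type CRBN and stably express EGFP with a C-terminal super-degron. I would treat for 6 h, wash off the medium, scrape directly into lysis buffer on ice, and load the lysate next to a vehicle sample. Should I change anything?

Your plan is fine. That concentration causes trouble when cells keep growing after the wash, because the tagged EGFP picks up at 3 h and goes down again at 6 h. People who need it to return should use about 10 nM.

You are lysing on the spot, so only depletion matters, and you can expect to lose roughly 90–95% of the EGFP. Load equal protein, include a loading control, and look for a much weaker band at the fusion's size in the treated lane. Stay with 1 μM.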